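When measuring spike count correlations from unsorted threshold crossings, it is natural to threshold each electrode separately and expect electrodes 400 μm apart to detect separate events. Yet on chronic 96-channel Utah arrays in awake macaque V1, without whitening across channels, large fractions of crossings coincide within ±0.5 ms on electrodes hundreds of micrometres apart, and correlations are broadly higher. The covariance can even show task-aligned structure that is absent after whitening. These observations are informal, so their size and frequency are less certain.

A likely explanation is that shared background voltage pushes separate electrodes across threshold together, adding false spikes that inflate correlations. This isn't established, and hardware crosstalk could also produce coincidences. Whitening can suppress either.

Whiten the continuous voltages across channels before thresholding. This largely removes the coincidences while preserving firing rates and waveforms in most channels, and you should expect lower correlations. Don't assume that median subtraction alone is enough. The following two-pass recipe works.

1. High-pass at 300 Hz with a third-order Butterworth filter, forward and backward. Subtract the across-channel median, giving X (channels × samples).
2. Decompose the channel covariance as C = EΛEᵀ and form the ZCA whitening matrix W = EΛ^(−1/2)Eᵀ, regularizing any near-zero eigenvalues.
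3. Mark 3σ crossings in WX. Re-estimate C from X with those events excluded, recompute W and apply it to all of X.
4. Detect crossings at 6σ of the whitened background, aligning each to its local minimum.
5. Reject deflections beyond 20σ. Where two minima fall within 0.2 ms, keep the lower.

To gauge the problem in existing data, compare each pair's ±0.5 ms coincidences with those after jittering spike times by a few milliseconds; by chance, about 3% of one channel's crossings coincide with those of another firing at 30 spikes/s. If coincidences are already at chance, ordinary thresholding is unlikely to suffer from this problem. An excess also warrants inspecting the reference, ground and affected channels.

The problem is known for unsorted crossings on Utah arrays in macaque V1. Whitening is also the place to start in similar recordings, but don't assume that other rigs, probes, brain areas or sorted units are either affected or safe. Whether whitening preserves real submillisecond synchrony isn't established, which matters if that synchrony is your subject. If only spike times were saved, you cannot whiten, so report correlations with and without the coincident events.

When you plan to interpret correlations between threshold crossings as neural, save the continuous voltage and whiten it before detecting spikes.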